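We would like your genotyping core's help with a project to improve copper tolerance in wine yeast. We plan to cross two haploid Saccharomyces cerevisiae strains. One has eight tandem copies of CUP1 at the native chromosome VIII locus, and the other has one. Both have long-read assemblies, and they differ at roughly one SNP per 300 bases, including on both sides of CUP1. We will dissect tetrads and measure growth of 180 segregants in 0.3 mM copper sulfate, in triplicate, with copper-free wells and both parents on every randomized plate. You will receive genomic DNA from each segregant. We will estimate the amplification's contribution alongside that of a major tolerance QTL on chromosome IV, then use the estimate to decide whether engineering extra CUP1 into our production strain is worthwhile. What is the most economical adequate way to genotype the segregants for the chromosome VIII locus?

With a SNP every 300 bases and both assemblies available, I could easily design a cheap marker beside CUP1. Crossovers between a close marker and the array would be rare, and a marker on each side would catch them. That would reliably tell me which parent supplied the region.

What I doubt is that every spore inheriting those flanks from the eight-copy parent will still have eight copies. Tandem repeats can misalign in meiosis, and unequal exchange between sister chromatids, recombination within a chromatid or gene conversion can change their number while leaving both flanking SNPs intact. The group I labelled as eight copies could therefore include shortened and lengthened arrays. The assemblies cannot exclude this, because they describe the parents before meiosis. I expect only a minority to change, but I can't say how many in your cross. Their growth would be reproducible across your triplicates, yet assigned to the wrong dosage.

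For simply mapping the locus, I would accept that error. You want to know what extra copies buy you, though, and measuring them directly costs only a little more. One copy and eight differ by about three qPCR cycles, which is easy to score. I would not trust qPCR to separate seven from eight, but it should reveal the large changes most likely to affect growth. Triplicate duplex reactions for all 180 segregants fit on two 384-well plates, so digital PCR or sequencing seems unnecessary.

The source of the DNA also matters. Arrays can change during ordinary growth, and copper favours cells that have gained repeats. DNA from the copper wells could thus reflect the cells that took over, making copy number partly a consequence of the assay. Please prepare it from the copper-free cultures used to inoculate your plates. Your randomization, parental controls and copper-free wells already cover plate effects and general vigour.

I'm fairly confident the most economical adequate choice is a single qPCR assay for CUP1 against a single-copy reference gene, calibrated to both parents on each plate. Use that measured copy number alongside the chromosome IV genotype when you estimate the contribution.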